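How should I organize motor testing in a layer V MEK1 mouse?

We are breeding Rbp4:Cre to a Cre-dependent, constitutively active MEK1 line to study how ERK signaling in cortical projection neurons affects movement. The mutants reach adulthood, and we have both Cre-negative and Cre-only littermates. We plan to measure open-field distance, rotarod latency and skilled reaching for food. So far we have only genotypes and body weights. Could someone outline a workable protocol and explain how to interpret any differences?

The most important choice is to avoid chronic food restriction. Rbp4:Cre also recombines in liver, and these mutants have enlarged livers. Ordinary rationing can bring illness and death even at 90% of starting weight, and a heavy liver may conceal wasting. Neither of your control groups shares this condition, so neither controls for it.

1. Before testing, compare liver weight divided by body weight in a few mutants and littermates of the intended age, and assay liver for recombination.
2. Put sucrose pellets in the home cage for at least a week. Follow with two days of chamber habituation and two of shaping.
3. Take chow away for just 2-4 hours before a single daily 5-minute reaching session. The short session keeps motivation high. Provide unlimited food otherwise, and handle controls the same way.
4. Pilot two hours first, moving toward four only if healthy animals reach too little. Check body condition every day. If a mouse becomes ill, stop fasting and consult your veterinarian. Necropsy any that die.
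5. Include mice that make at least 20 reaches during shaping, and score successes divided by attempts. Compare attempts and exclusions across genotypes, and verify that controls improve.
6. Describe reduced open-field distance as lower spontaneous activity, with liver pathology as a possible cause. Liver disease can depress locomotion while largely sparing motor learning. Read the result alongside rotarod, which you can expect to be normal, and another driver covering layer V, such as Nex:Cre. Unchanged distance with that driver weakens a cortical explanation without eliminating it. A layer V claim needs a brain-restricted manipulation, such as a locally injected Cre-dependent virus.

Why and how often these mice die is unsettled, and the liver's contribution to inactivity is untested. Pilot the brief fast separately for females or for training beyond five days.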